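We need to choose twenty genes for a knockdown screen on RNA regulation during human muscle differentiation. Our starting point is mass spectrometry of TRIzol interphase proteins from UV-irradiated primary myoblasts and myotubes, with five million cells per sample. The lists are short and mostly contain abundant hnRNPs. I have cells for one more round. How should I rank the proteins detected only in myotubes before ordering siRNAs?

Hold the order, because those lists may mostly reflect what cleared the detection limit. UV recovers little protein, so at your input a binder can seem specific to myotubes simply because it was missed in myoblasts.

Use the remaining cells with mild formaldehyde, which recovers much more. Treat both stages with 0.1% in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. Keep your interphase purification and RNase release. Support for this comes from HEK293T cells and a small marker panel, so first blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase samples. SRSF1 should depend on RNase, while actin and histone H3 should be excluded.

In the replicated proteomics, remove glycoproteins, which reach the interphase without RNA. Set the enrichment cutoff to maximize true-positive rate minus false-positive rate on reference lists. Filter gently against uncrosslinked samples, since proteins with RNA recognition motifs can appear there too.

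Then rank by reproducible change between stages, checking total protein abundance alongside. Confirm screen hits with UV before calling them direct binders.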